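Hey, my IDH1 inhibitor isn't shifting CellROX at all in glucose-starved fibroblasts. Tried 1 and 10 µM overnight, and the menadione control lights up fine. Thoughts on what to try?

My first suspicion is the compound. Ivosidenib and AGI-5198 target mutant IDH1, so little effect is expected in wild-type fibroblasts. Check yours, and try IDH1 siRNA for 72 hours, confirmed by western blot.

If it does hit wild-type enzyme, IDH2 and malic enzyme may be maintaining enough NADPH. Add a challenge, such as 25 to 200 µM peroxide for 30 minutes, and look for a shifted dose response. Keep glutamine present, since it feeds IDH1 during starvation.

Run fed and starved cells side by side, with and without inhibitor. If starvation alone approaches the menadione signal, shorten it to 2 to 6 hours. CellROX can also miss modest changes, so if it stays flat, measure NADPH/NADP+ or follow roGFP recovery after peroxide washout.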